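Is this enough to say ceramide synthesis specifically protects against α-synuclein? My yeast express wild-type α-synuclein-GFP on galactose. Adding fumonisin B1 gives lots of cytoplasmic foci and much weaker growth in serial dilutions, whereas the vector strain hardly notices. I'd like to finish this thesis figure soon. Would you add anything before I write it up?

Most people would first add soluble GFP or A30P, see no response, and feel reassured. However, both put little load on membrane trafficking. When sphingolipid synthesis is inhibited, harmless GFP tethered to the plasma membrane can form foci in most cells, much as α-synuclein does. With fumonisin B1, it can also badly impair growth. Your whole phenotype could be generic.

The strain you need expresses GFP with the last nine residues of Ras2 or Ste18 at its very C terminus. Run it beside α-synuclein, soluble GFP and A30P, keeping the vector and promoter identical. Without drug, it should outline the cell, grow normally and be about as abundant as α-synuclein.

Treat all four at a dose the soluble GFP strain tolerates well. Even 5 µM can be plenty. Count cells with foci around six hours after induction, and separately measure growth around day three. Divide each strain's growth with drug by its growth without.

If tethered GFP suffers similarly, your figure shows general mishandling of membrane-targeted proteins. If α-synuclein suffers more, only that difference might be specific.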